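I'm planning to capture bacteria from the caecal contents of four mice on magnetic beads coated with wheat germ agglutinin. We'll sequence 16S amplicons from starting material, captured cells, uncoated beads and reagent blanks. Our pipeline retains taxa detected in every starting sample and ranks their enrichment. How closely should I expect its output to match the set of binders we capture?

Look at the step that disqualifies candidates before their performance is measured. If it relies on a trait that only typical successes share, the unusual successes all go out together. In computational drug screening, retaining only receptor models with the expected ligand pose can eliminate the best performer, possibly because its unconventional pocket accommodates other drugs.

Your pipeline expects a binder to be detectable in the starting material. Beads, however, could concentrate a very scarce resident, or catch an intact contaminant with suitable sugars. I'd therefore expect an incomplete list, tilted towards abundant organisms. Such losses occur in fluorescent lectin sorting. With your beads they remain a suspicion, and I can't predict their size.

To find out, recover the taxa undetected at the start but repeatedly captured across mice. Keep them outside the enrichment ranking, and demote any similarly represented on uncoated beads or in blanks. Don't dismiss one because it suggests bedding or a handler's skin, as it could come from there and still bind. Test pure cultures from both groups with a titration of fluorescent lectin and unstained controls. A specific binder should lose staining when you add a competing sugar, such as chitotriose.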